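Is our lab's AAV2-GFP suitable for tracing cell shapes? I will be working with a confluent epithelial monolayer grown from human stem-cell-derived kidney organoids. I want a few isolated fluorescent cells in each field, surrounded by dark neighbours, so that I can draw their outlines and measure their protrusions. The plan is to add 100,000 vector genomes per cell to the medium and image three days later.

Yes. AAV2 becomes a problem in these cultures when you need most cells labelled, because it marks only about a tenth of a monolayer by three days. For that job you would choose AAV6, which marks nearly all of them.

You want bright cells with dark neighbours, however, and scattered labelling gives you exactly that. Filling almost every cell with GFP would hide the boundaries you mean to trace. Add your AAV2-GFP as planned, include an untransduced well to judge background, and at 72 hours trace the positive cells that touch no other positive cell.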